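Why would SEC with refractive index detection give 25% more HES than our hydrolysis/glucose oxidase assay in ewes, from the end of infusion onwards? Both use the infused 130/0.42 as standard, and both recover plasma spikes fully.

Most likely, the HES circulating in the ewes no longer matches your standard, and the hydrolysis assay reads low. Amylase preferentially cuts poorly substituted regions, and the fragments are excreted, leaving more heavily hydroxyethylated material. Glucose oxidase responds essentially only to unsubstituted glucose, so each gram gives less signal, whereas refractive index response per gram barely changes. Spikes recover fully because they are unmetabolised starch.

Cleavage and excretion run throughout dosing, so most of the shift can be over by the end of a 30-minute infusion. A rise in substitution from 0.42 to about 0.54 would explain your gap. Timing may differ in sheep, so plot the ratio of the methods against time, including samples during infusion if possible. Two other causes are less likely.

One is sample preparation. If you precipitate HES with alcohol or acetone before hydrolysis, smaller fragments formed in vivo may stay in the supernatant. Test that fraction, or hydrolyse a deproteinised sample directly. Subtract each sample's own free glucose, since a pre-dose blank won't track changes during infusion.

The other is SEC integration. As the size distribution shifts, HES can overlap residual protein or other plasma peaks. Use areas rather than heights, overlay pre-dose traces, and check at 280 nm, where HES barely absorbs. Improve deproteinisation if there is a signal under the peak.

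The deciding experiment is to collect the SEC fraction from early and late plasma and from spiked pre-dose plasma. Keep the spike ice-cold and process it immediately, as it is your only unchanged control. Assay each by both hydrolysis/glucose oxidase and phenol-sulphuric acid or anthrone, which are less dependent on substitution. Less enzymatic glucose per unit of carbohydrate in the post-dose fractions supports increased substitution, even if early and late plasma look alike. Excess refractive index signal relative to both assays suggests coelution, while agreement throughout points to your usual preparation or blanking. Proton NMR on isolated polymer can confirm substitution if needed.

If substitution is responsible, report SEC for mass concentration at every time, including the peak, and label the enzymatic results as equivalents of infused HES. Avoid a single correction factor, as the bias can vary with dose and time.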